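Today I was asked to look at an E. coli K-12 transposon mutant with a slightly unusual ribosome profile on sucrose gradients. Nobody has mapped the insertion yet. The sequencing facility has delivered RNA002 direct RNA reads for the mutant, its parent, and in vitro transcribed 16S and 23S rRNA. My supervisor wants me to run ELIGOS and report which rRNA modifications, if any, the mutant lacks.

Even wild-type E. coli gives calls at only about 31 of its 36 modified sites with this workflow, and chemistry alone does not predict which. The usual gaps are 16S m5C967, m5C1407 and m4Cm1402, plus 23S m5C1962 and m6A1618. Yet 23S m6A2030 usually shows up. Subtracting my calls from the annotation would therefore invent losses, while ignoring m6A altogether could conceal a real one.

My most important task is to build a list of the sites visible in the parent, using exactly the processing I use for the mutant. Other groups have had mixed results, so this also tests whether the usual pattern applies here.

At each position, I will divide errors by correct calls in native RNA, then divide by the same ratio in the transcripts. I will initially require this odds ratio to reach 2.5, with adjusted P no higher than 0.00001, and adjust using known parental sites. I will scan about five bases in both directions, remembering that m3U1498 can register five nucleotides upstream. A call beside a known site does not establish a new modification.

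Next I will sort the mutant's gaps. Those shared with the parent or thinly covered stay undetermined and need something like mass spectrometry. Well-covered gaps at sites the parent shows become candidates. A missing A1618 would probably tell me nothing, whereas a missing A2030 would point towards RlmJ.

For each candidate, I will plot the three error rates together. A mutant resembling the transcript supports loss, one lying between the controls suggests partial modification, and one resembling the parent probably just missed the threshold. I cannot turn these into exact methylation percentages.

Finally, I will check the responsible gene and promoter for the insertion and arrange SELECT or oligonucleotide mass spectrometry, preferably including a clean knockout and a complemented strain.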